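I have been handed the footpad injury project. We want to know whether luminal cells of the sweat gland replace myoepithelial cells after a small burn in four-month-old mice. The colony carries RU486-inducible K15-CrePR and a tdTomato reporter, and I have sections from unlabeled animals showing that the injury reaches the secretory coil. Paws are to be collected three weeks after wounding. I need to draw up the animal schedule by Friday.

My instinct is to dose just before wounding, but which cells would that mark? The K15 promoter appears to lose selectivity as glands mature. Induction at postnatal days 5 to 9 (P5–P9) picks out luminal cells, while adult induction also catches myoepithelial cells, even with only two days of drug. Those cycle slowly and last for months. I could find red myoepithelium beside the wound and call it conversion when it had been red all along.

So I need newborn litters, labeled while their glands are forming and then left to grow up.

1. I will pilot a dose that pups tolerate and give RU486 daily from P5 through P9. Vehicle litters will live in separate cages.
2. At P22 I will take baseline paws and stain for luminal K8 and myoepithelial smooth muscle actin.
3. From confocal stacks, I will divide labeled myoepithelial cells by all labeled coil cells in each mouse. I need a value near zero, with luminal labeling well above vehicle. Failing that, I will lower the dose on the same days or validate another luminal driver.
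4. The remaining littermates get no more RU486. I will wound them at four months, leave some unwounded, and treat age-matched vehicle mice the same way to measure leak.
5. Three weeks later I will score coil, duct and epidermis separately against baseline. Conversion is only worth considering if myoepithelial labeling exceeds what leak and initially marked cells, including their expansion during repair, could explain.

I should not take the window on trust. Other labs have had mixed results, dose or reporter differences may explain part of the age effect, and tdTomato can reveal recombination that LacZ misses. My pilot will include adult-induced mice with our reporter, where I expect both layers to be marked. I also cannot let dosing slip, because the transition between P9 and P21 is unmapped.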